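A desthiobiotin tag lets you pull a light-activated probe out of solution, along with any RNA it has crosslinked. Built into the probe beforehand, however, it can bring down enough unrelated RNA to bury the true target, probably because the tag or its linker binds RNA weakly.

Electrophysiologists meet a different symptom. With three HA epitopes on its tail, the human TRPM2 channel reaches the cell surface normally but responds poorly, probably because a neighbouring gating domain is disturbed. In both cases, the tag does its own job while changing the behaviour under study. Please bear this in mind when booking our plate reader for work like the following.

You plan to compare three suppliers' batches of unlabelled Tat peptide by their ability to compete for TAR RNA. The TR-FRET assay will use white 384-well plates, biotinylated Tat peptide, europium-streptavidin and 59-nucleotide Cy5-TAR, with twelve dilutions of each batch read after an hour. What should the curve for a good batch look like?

Every batch will be judged against a decorated stand-in for the native complex. Attachments can block normal contacts or supply new ones, and a competitor may have little effect on the new ones.

Your biotin-streptavidin pair corresponds to the capture tag, and brightness offers the same empty reassurance as the channel's arrival at the surface. Here the error runs the probe's way: much of the signal is nonspecific, possibly through clustering on streptavidin's four sites. Expect a high, shallow curve that could make you reject good peptide.

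For Tat-TAR, we advise choosing reagents by how much signal disappears with mutants and competitors. Moving biotin to the RNA doesn't help. Use N-terminally FLAG-tagged peptide and a 31-nucleotide 5′-Cy5 hairpin, each near 50 nM, with 2.5 nM europium anti-FLAG. The shorter RNA is dimmer but depends more on its binding bulge. Before comparing batches, confirm that bulge-deleted RNA brings the signal toward background, and that a tenfold excess of trusted competitor removes roughly two thirds of it.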